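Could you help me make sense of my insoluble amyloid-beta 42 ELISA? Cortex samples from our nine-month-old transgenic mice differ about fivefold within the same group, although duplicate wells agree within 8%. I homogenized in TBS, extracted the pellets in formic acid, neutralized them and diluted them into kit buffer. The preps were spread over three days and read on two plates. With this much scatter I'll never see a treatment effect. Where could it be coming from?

My first suspect is variation in extraction or neutralization between days. Agreeing duplicates only vouch for the final pipetting and readout. Plot your existing values by prep day, plate, sex and litter, then work through these possibilities.

1. Clustering by day suggests extraction differences. Use a fixed ratio of 70% formic acid to tissue, sonicate identically, and spin at 100,000 g for an hour, collecting beneath the lipid layer. Normalize to starting wet weight.

2. Residual acid or high salt can suppress binding. Neutralization usually takes about 20 volumes of 1 M Tris base, and the final dilutions should match the kit buffer's pH. If corrected concentrations rise with dilution, dilute further.

3. A shift between plates suggests calibration trouble. Compare the curves, keep readings in their middle range, and include a pooled extract on every plate.

4. The mice may really differ. Females carry more amyloid in several lines, and background and cortical region also matter.

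The quickest test is to rerun three high and three low extracts, freshly neutralized, at three dilutions on one plate. If they converge, reassay the rest that way. If they don't, plaque staining of the other hemisphere, if available, will help separate extraction from biology.

Should the spread prove real, use it to recalculate group sizes, analyze log-transformed values, and balance treatments across sex, prep day and plate.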